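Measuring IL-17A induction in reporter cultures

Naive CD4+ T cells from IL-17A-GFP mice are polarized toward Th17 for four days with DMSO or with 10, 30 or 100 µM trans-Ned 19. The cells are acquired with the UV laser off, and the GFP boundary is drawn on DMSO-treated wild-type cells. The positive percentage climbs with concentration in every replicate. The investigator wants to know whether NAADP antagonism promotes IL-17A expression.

Give every concentration its own GFP gate, drawn on GFP-negative cells loaded with that concentration. Trans-Ned 19 is fluorescent and can contribute to the GFP channel even without UV excitation. Negative cells then cross the DMSO boundary, producing a false increase that is both reproducible and dose dependent.

1. Culture wild-type cells with DMSO and with 10, 30 and 100 µM compound, matching activation, exposure time, washes and instrument settings.
2. Place a cutoff at the 99.5th percentile of each wild-type sample.
3. Score each reporter sample only against the cutoff for its dose.
4. For intensities, subtract the corresponding wild-type median on a linear scale.

As a check, find the fraction f of treated wild-type cells above the DMSO boundary. Provided true positives exceed that boundary, (observed − f)/(1 − f) should approximate the newly gated fraction.

Evidence for this interference comes from one laboratory, so its size must be measured locally. Real induction can accompany it, and any surviving increase should be confirmed by ELISA and with another antagonist, such as BZ194.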